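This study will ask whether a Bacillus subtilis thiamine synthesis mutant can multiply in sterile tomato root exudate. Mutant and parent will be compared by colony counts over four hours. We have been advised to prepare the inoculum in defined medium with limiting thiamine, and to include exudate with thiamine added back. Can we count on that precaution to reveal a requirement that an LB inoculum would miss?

It is not established for thiamine in Bacillus. In Listeria menaquinone mutants in macrophages, limited preculture does expose a defect that rich broth hides, so we will test it here.

Both strains will be precultured in LB, defined medium with ample thiamine, and that medium with thiamine titrated to limit growth. Equal viable counts will enter exudate with and without thiamine.

Failure after ample supply, or failed rescue, will prompt checks of medium, starvation damage and delivery. Normal growth throughout will mean no requirement detected within four hours. If only the limited mutant fails and thiamine rescues it, we will report a requirement dependent on prior supply.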